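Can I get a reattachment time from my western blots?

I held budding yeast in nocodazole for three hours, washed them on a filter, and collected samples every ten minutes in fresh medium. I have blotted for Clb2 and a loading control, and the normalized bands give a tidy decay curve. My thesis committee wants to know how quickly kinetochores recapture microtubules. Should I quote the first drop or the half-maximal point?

Neither gives you that time. Your blots report APC/C activation, which also occurs when cells slip past a checkpoint that is still signalling. Removing the drug does not make this rare. After a long arrest, more than half of the cells that destroy their Clb2 may start with Mad2 still on kinetochores. Washout may even encourage this, since modelling suggests the arrest becomes fragile when few unattached kinetochores remain.

Label your curve "Clb2 degradation (APC/C activation)" and state that attachment is unknown and slippage may predominate.

To go further, you need individual cells. Film Mad2-GFP with Clb2-mCherry from G1 through arrest and release, and find where each cell's smoothed Clb2 trace begins its sustained fall. Deconvolve and maximum-project the Mad2 stacks, apply a Laplacian-of-Gaussian filter, and record the cell's maximum at that moment. A value above 1.1 times the highest G1 value indicates slippage, while a lower one indicates satisfaction. Try nearby cutoffs, and list arrested and partially degrading cells separately. Mad2 is still only a proxy for attachment, and your protocol may give different proportions.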